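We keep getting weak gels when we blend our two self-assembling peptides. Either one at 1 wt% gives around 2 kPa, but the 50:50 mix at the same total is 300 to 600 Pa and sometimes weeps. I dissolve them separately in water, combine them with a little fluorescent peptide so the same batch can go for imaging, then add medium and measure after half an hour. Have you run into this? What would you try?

Weak blends are a familiar problem, and my first suspect is the mixing order. Peptides dissolved separately in water often form fibers before they meet, then clump on contact, especially if their charges are opposite. That gives a coarse, weak network that weeps. Look for cloudiness before adding medium. To fix it, combine them while both are disassembled, at a pH where both dissolve, or dissolve them together in HFIP in a hood, dry thoroughly and rehydrate. If they are oppositely charged, also try 90:10 and 75:25 in both directions.

Dilution could explain much of the lost stiffness. Each peptide is at only 0.5 wt%, and modulus often scales with concentration squared or more steeply. Two independent networks might therefore total only 1 kPa or less, in which case raising the total to 1.5 to 2 wt% should help.

The fluorescent peptide also needs a control if it only goes into the blend, since labels can disrupt fiber growth. If it matters, reduce it to about 0.1 mol%. Finally, the blend may set more slowly or at a different pH, because residual TFA can overwhelm the medium's buffer and bicarbonate medium drifts alkaline in air. Check the final pH and include 10 to 25 mM HEPES.

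I'd start with one afternoon's comparison of each peptide alone at 0.5 wt%, your usual blend with and without label, and an unlabeled blend mixed while disassembled. If the two single-peptide moduli add up to roughly the blend's, dilution is enough to explain it. Otherwise, see which change restores stiffness. Gel on the rheometer with a solvent trap and follow for two hours at about 0.5% strain and 1 Hz. Use roughened plates, because expelled water causes slip and falsely low readings.

If every blend stays weak, the peptides probably disrupt each other's packing. I'd then use one as the scaffold at 1 wt% and add only as much of the other as you need.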